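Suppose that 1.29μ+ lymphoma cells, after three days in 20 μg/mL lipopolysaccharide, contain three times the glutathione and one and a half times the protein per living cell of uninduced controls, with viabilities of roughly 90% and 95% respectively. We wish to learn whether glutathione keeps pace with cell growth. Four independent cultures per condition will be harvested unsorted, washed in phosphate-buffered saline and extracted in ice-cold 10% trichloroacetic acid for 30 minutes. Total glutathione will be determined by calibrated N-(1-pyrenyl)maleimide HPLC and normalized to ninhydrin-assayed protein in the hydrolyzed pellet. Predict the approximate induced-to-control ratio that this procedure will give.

I start with the living cells. Three times the glutathione divided by one and a half times the protein gives twice the glutathione per unit protein. The question is whether the harvest or the assay would move that figure appreciably.

Because the samples are unsorted, dead cells could lose their glutathione while still adding protein to the pellet. I can take a severe case, in which they retain no glutathione but keep as much protein as their living neighbors. The induced value then falls to 90% of its true level and the control to 95%, making the ratio 2 × 0.90/0.95, or about 1.9. Dead cells also leak protein, and some are lost in washing, so the actual bias is probably smaller. To erase the difference, induced viability would have to fall to about 48% with the control unchanged, which is far from the stated 90%.

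I also wonder whether the chemistry treats the two conditions differently. Cold trichloroacetic acid releases glutathione and precipitates protein effectively from both small and enlarged lymphoid cells. The maleimide detects free thiols, so a total glutathione assay includes reduction and labeling at a suitable pH, which are routine steps. Ninhydrin measures amino acids from the hydrolyzed pellet and is fairly insensitive to which proteins supplied them, so a shift toward immunoglobulin should hardly affect the denominator. Neither measurement offers a plausible error approaching twofold.

I predict an induced-to-control ratio of about 1.9, or roughly two. The procedure should correctly show that glutathione more than keeps pace with cell growth, approximately doubling relative to protein.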